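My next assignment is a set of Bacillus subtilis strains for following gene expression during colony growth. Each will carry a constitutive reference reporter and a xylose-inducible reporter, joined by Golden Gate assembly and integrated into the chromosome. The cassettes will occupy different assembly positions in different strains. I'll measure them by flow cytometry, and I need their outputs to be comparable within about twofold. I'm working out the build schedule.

Most people would measure each promoter once and reuse that value in every position. On E. coli plasmids, that can be wrong by over tenfold, because expression can depend on the four-base assembly scar just ahead of the promoter. Some promoters are sensitive and others barely respond. Neither the effect nor its remedy is established for my Bacillus chromosomal constructs, so I should check for it here.

I'll compare each reporter in its original and intended positions, including the real upstream neighbor, while holding the vector and integration locus constant. I'll use triplicates and a nonfluorescent strain, and read the inducible reporter with and without xylose. That will reveal whether the move matters, but it won't tell me why. Arrangements that stay within my tolerance can go ahead without spacers.

For the rest, I'll give both promoters screened spacers:

1. I'll set the targets from the working reporters, including both states of the inducible one.
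2. I'll pick a scar for each screen. The weakest is a usable choice, without any proven advantage.
3. I'll add 36 random bases between scar and promoter on the integration plasmid, using inverse PCR and blunt ligation. Both primers need phosphorylation and 18 degenerate bases at their 5' ends.
4. I'll integrate the libraries and screen roughly two 96-well plates per promoter by cytometry in Bacillus, since that's where they must work. The xylose regulator must be present, and I'll read induced and uninduced cultures.
5. I'll retest and sequence the matches, and keep each spacer attached to its promoter. Any repeated promoter gets a different spacer to avoid encouraging recombination.

I won't rely on a spacer designed to be inert, as those can leave E. coli circuits unreliable despite good single-reporter behavior. I'll schedule the position comparison first, reserve time for screening, and release only strains whose final measurements meet the twofold requirement.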